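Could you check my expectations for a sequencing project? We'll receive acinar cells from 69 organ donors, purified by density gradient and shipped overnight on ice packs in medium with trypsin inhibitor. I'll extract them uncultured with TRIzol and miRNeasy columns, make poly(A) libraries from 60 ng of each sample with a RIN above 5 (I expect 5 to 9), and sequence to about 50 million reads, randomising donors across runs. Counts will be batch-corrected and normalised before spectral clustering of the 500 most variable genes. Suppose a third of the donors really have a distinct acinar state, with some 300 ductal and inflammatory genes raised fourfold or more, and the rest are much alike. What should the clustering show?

You should see two clusters, of about 23 and 46 donors, with the smaller one high in ductal and inflammatory genes.

Pancreatic ribonucleases could interfere, because poly(A) selection of partly degraded RNA loses 5′ sequence and undercounts long transcripts. To take over the clustering, though, that effect would have to rival 300 genes moving together at least fourfold. Across RINs of 5 to 9, I would expect graded shifts, roughly twofold or less for most genes. Your signature genes should dominate the 500 selected, with RNA quality mainly adding spread within each group, and randomisation keeps batch correction from erasing the difference. The two-cluster expectation holds, and the split should reflect the real acinar state.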